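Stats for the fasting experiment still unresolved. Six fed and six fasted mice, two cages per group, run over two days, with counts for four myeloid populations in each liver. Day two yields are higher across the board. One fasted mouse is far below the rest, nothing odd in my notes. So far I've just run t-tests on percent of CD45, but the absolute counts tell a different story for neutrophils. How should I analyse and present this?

Make absolute counts your main readout, with percent of CD45 as secondary. Percentages shift whenever other populations change, which probably explains the neutrophil disagreement.

1. Use cells per liver, and report liver weight and cells per gram too. Fasting shrinks the liver, so per gram values alone can mislead.
2. Log-transform the counts and fit diet plus day for each population, which handles a proportional yield difference. This requires both diets on both days. If each diet ran on its own day, no analysis can separate them and you need a repeat.
3. Account for cage, because food was removed by cage. Add it as a random effect or analyse cage means. With two cages per group, either has little power, so label mouse-level p-values as exploratory.
4. Keep the low mouse. Check its acquisition time plot, viability and total CD45 yield, as a drop in everything suggests a poor prep. Show results with and without it.
5. Report fold changes with 95% confidence intervals, and apply Holm correction across the four populations.

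Plot every mouse on a log axis, coloured by cage and shaped by day, with percentages and total CD45 counts alongside. If the neutrophil result is central to the paper, repeat with more cages, such as two mice in each, balanced across days.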